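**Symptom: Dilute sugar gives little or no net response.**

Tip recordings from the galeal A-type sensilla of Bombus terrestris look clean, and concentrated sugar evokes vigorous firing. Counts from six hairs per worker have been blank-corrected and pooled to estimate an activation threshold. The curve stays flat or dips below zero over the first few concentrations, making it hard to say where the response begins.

**Likely cause:** Hairs 4–6, counting from the tip, respond more to water. Added solute suppresses this response, so the blank removes spikes that are no longer there. Neither spike sorting nor an additive position term repairs this.

**Remedy:** Omit hairs 4–6 and use hairs 1–3 throughout. Compare their raw counts against water in a mixed model, nesting hair within bee. Take the lowest concentration showing a significant increase after multiplicity correction.

**Check:** This pattern is established in only one subspecies. Confirm the quiet positions with water, and track residual background with a lactose series.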